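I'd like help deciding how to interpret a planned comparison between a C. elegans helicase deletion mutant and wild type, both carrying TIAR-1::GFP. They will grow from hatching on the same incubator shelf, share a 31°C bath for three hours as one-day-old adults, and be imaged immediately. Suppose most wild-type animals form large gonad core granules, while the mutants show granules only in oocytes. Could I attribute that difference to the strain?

Cores without large granules beside responding oocytes can arise from either culture history or genotype. Rearing at 24°C nearly eliminates large core granules after this shock, and loss of tiar-1 produces the same picture. Temperature becomes a suspect when a mutant has been grown warmer than its control, or when the control cores fail too.

In the outcome you describe, most wild-type animals respond after sharing the mutant's shelf, age and bath. That shows that the rearing conditions allow large granules and that the shock is sufficient. Both strains have the same temperature history, so it cannot account for the gap between them, and you have no need for an extra rearing comparison.

Carry on with your design. Include unheated animals of both strains, alternate between genotypes at the microscope, and code the images before scoring. Give the proportions of cores with large, small or no granules, with oocytes listed separately. If the result is as you suppose, report that the mutant strain is defective in forming large core granules after heat shock.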